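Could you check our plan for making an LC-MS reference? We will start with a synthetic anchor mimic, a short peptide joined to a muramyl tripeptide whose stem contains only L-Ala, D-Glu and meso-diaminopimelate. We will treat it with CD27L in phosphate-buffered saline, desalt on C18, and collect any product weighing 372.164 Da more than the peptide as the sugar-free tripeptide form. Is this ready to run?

Most people would ask about salt suppressing ionisation, but your C18 step deals with that.

I looked harder at identification by mass alone, since two different things of one size are usually recorded as the expected one. On pulsed-field gels, an opened circular plasmid can land on a linear plasmid's band and go uncounted. Similarly, CD27L digests of intact C. difficile yield stems that lack L-Ala but keep the fourth residue, D-Ala, and these have precisely the tripeptide's formula.

That disguise requires a second alanine, and your synthetic stem has no fourth residue. If anything removed its L-Ala, the addition would drop to 301.127 Da and you would see the difference. A product at 372.164 Da must still have its original alanine, so run the plan as written.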